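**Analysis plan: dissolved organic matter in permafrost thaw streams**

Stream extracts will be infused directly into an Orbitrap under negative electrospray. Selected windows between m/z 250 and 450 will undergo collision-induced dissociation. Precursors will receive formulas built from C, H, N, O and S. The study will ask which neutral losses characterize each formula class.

Before any filtering by formula, all precursor-minus-product differences will be matched against reference losses that include P, Cl and F. Some terrestrial precursors, especially CHOS assignments, match such losses, and filtering first would conceal this. Because the supporting evidence is slight, we will tally these conflicts in our own samples, starting with abundant, well-fragmented ions. We will assume no cause, since unresolved ions, assignment errors and chance are all possible. Formulas with recurring conflicts will be listed as uncertain, and additional elements will be reported only with independent confirmation.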